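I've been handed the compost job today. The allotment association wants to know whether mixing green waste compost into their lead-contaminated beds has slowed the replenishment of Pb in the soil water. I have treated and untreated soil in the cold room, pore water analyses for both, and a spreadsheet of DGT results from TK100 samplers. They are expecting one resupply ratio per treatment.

Those samplers worry me. TK100 sheds protons and probably frees sorbed Pb, giving roughly three to ten times the Chelex reading, with weak buffering likely making it worse. Compost can change buffering, so an apparent benefit might just be a smaller artefact. No fixed factor would repair that.

I'll run both soils with Chelex under matching conditions and judge the treatment by R = cDGT/csolution from those devices. Until then, the spreadsheet gives me only upper bounds. I'll reserve TK100 for Sr and isotope ratios.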